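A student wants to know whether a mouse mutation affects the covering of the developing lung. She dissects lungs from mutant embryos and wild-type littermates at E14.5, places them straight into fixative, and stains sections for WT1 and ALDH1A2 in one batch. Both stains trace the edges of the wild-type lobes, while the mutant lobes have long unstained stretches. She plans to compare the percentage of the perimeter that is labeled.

**When do these markers become poor guides to the mesothelium?** They can mislead after embryonic lungs spend about a week in air-liquid interface culture, when even controls may lack a stained outline.

**Does that concern apply here?** It does not. Her lungs went directly into fixative, and the wild types show the expected pattern.

**How should she proceed?** She should measure as planned, blind to genotype, dividing labeled edge length by total edge length and multiplying by 100. Gaps that recur across mutant embryos count as a real staining phenotype.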